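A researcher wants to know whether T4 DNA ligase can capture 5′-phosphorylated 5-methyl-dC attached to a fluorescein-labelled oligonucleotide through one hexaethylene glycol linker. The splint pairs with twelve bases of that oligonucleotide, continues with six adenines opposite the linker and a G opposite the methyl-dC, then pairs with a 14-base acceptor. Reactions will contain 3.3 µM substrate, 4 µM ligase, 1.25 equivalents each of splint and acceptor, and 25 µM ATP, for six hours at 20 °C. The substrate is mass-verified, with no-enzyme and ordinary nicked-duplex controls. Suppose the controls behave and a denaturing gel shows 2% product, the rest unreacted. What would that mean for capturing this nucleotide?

Start with what the enzyme has to do. It must bind the nick, transfer AMP to the 5′ phosphate, and hold that activated end in line for attack by the acceptor's 3′ hydroxyl. A 2% yield could reflect difficulty at any of these stages.

Reagent supply is an unlikely limit. Ligase slightly exceeds substrate, ATP is in roughly sevenfold excess, and the ordinary nick ligates. The twelve- and fourteen-base arms should be largely paired at micromolar concentrations and 20 °C, and the small excesses of splint and acceptor could strand only a minority in incomplete complexes. Methylation itself is also a poor explanation, because the methyl group lies in the major groove, leaves pairing with G intact, and is routinely tolerated in ligated DNA.

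The apparently unreacted band is less certain. Adenylylated substrate keeps its fluorescein and gains only one nucleotide, so it might run close to the starting material. Failure to seal could therefore resemble failure to react, although either would leave the capture yield at 2%.

The strongest concern is how the nucleotide is presented. It has a single base pair to hold it in place, followed by a flexible chain where ligase normally grips duplex. One hexaethylene glycol unit has about the backbone length of three nucleotides, yet it faces six adenines. Even nearly extended, it only roughly matches their stacked length, and cannot follow the normal helical path. The splint probably has to bend or bulge to bring the methyl-dC to the nick, within the enzyme's footprint. The ordinary duplex control tests none of this.

The result therefore suggests that capture is possible but inefficient in this particular construct, and sets no general limit for the nucleotide. Linker and splint geometry is the likeliest cause, with moderate confidence. The researcher should next compare splints containing zero to six adenines, using the existing substrate, and check the reactions by mass spectrometry for both the ligated product and the adenylylated intermediate.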